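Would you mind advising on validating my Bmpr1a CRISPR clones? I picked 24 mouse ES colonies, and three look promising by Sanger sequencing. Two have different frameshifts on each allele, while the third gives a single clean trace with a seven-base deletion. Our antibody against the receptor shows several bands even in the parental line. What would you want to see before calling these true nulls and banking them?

I'd want both alleles accounted for and a loss of BMP signalling. The two clones with different frameshifts are your strongest candidates, provided the lesions hit an exon shared by all transcripts, upstream of or early in the kinase domain.

The single trace could be homozygous, but it could also hide a large deletion or insertion on the other allele. Run a PCR spanning several kilobases and a copy-number qPCR or ddPCR at the cut site. Two copies support homozygosity, while one means there's another lesion to map.

For function, rest the cells in serum-free medium for four to six hours, add 10 ng/ml BMP4 for 45 to 60 minutes, and blot for phospho-Smad1/5. Include the parent, unstimulated cells and an LDN-193189 control, and check Id1 by qPCR at two hours. Expect a strong reduction, though Acvr1 or Bmpr1b may leave some response. Also sequence RT-PCR products across the edited exon, since in-frame skipping can preserve a working receptor. I wouldn't rely on that antibody. If results are ambiguous, targeted mass spectrometry can check for residual protein.

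Freeze a few early vials of all three now. Before the main bank, check mycoplasma, chromosome counts and Oct4 or Nanog. Keep at least two independent nulls plus an unedited sibling clone, and confirm your key phenotype by re-expressing Bmpr1a.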